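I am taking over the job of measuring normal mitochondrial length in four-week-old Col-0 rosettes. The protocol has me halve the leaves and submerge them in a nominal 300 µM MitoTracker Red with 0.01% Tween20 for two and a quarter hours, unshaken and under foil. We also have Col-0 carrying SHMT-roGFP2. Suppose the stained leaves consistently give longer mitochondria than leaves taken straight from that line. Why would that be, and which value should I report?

I should expect exactly that difference. Under these conditions, stained Arabidopsis leaves give longer mitochondria than unstained reporter leaves. Consistency does not rescue the stained value, because every repeat carries the same bias.

As for why, nobody knows. The dye might bind nonspecifically or disturb membrane potential. Or cut tissue lying submerged, dark and still might run low on oxygen. Neither idea has been tested, and seeing the gap would not choose between them, since my stained leaves get dye and soak together.

If we ever need lengths from the dye, I will compare fresh, stained and dye-free soaked reporter leaves, measured blind. Lengthening without dye would lead me to try a shorter or aerated soak, while lengthening only with dye would lead me to try a lower dose. Either change would need retesting against fresh leaves.

Today's job can proceed without the explanation. I will take unstained SHMT-roGFP2 leaves one by one, mount and image each in under four minutes with no soak, and report their lengths as normal.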